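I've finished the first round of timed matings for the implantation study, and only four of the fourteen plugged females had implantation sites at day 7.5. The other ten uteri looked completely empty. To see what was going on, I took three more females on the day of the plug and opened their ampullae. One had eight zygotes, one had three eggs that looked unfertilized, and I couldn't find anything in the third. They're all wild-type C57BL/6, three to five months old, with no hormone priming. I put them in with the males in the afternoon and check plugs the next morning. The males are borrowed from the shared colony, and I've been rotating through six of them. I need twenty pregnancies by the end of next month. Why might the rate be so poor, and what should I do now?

My best bet is that some of the males are infertile. Sterile males still plug, and a shared colony may even include vasectomized ones. I'd expect roughly 60 to 80 percent of plugged C57BL/6 females to be pregnant.

Today, sort all seventeen females by male and check each male's identity, age and last litter. Then consider the causes in this order:

- If the successes cluster under one or two males, replace the others. This would also explain your unfertilized eggs, although pronuclei can be hard to see early in the morning.
- If failures are spread evenly, the females may be mating without ovulating fully. Pair only those in proestrus or estrus, and check for light at night. One empty ampulla is weak evidence, since eggs are easily lost during dissection.
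- If fertilization proves normal, suspect early pregnancy loss. Keep plugged females somewhere quiet, with minimal handling and away from unfamiliar males, whose scent can block implantation.

If the records don't settle it, flush the oviducts of one or two females per male at day 1.5. Two-cell embryos confirm fertilization, a normal number of uncleaved eggs implicates the male, and few or no eggs suggest an ovulation or collection problem.

Given your deadline, restart matings without waiting for that result. Get eight to ten males aged three to six months that have recently sired litters, and house them singly for several days. Add their soiled bedding to the females' cages three days before pairing, take females to the male's cage, and rest each male for two or three days after a plug.

Budget for about 35 plugs, which gives 21 pregnancies at 60 percent, and order any extra females now. Your last plugs must come at least eight days before the deadline, so aim to get most within three weeks.

If the first eight plugs give fewer than four pregnancies, order timed-pregnant females, provided your study can tolerate shipping during early pregnancy.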